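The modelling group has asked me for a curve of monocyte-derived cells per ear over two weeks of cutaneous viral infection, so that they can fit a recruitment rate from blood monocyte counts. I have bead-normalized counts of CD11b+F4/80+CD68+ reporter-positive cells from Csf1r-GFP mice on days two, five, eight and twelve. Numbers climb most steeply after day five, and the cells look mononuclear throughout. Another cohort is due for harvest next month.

Their model will treat every cell I send as a former blood monocyte, so I have to ask whether my gate supports that. It does not yet. Inflamed skin can hold Ly6G+ cells that are reporter-positive, F4/80+, CD68+ and mononuclear all at once, but lack CX3CR1 reporter expression and probably have another origin. I am tempted to dismiss them because neutrophils come early, but these cells can start rising around day five and predominate after day seven.

The error would therefore be modest at first and potentially most of the count later. It would change the shape of the curve, and no single correction factor could repair it. I need the split at every time point in the next cohort.

First, I will add Ly6C and the Ly6G-specific antibody 1A8, avoiding anti-Gr-1 because it sees both. Next, I will select CD11b+ cells negative for CD19, CD90 and NK1.1, removing doublets so that stuck pairs do not appear double-positive. I will draw the Ly6C+Ly6G− and Ly6C+Ly6G+ gates before anything else, and then assess GFP, F4/80 and CD68 within each using fluorescence-minus-one controls.

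For each ear, the upper bound on conventional monocytes/macrophages is the gated CD11b+ count × (100 − percent Ly6G+)/100. That remainder can include eosinophils and dendritic cells, as well as resident macrophages, so I will supply the Ly6C+Ly6G− counts too. The Ly6C+Ly6G+ cells get their own curve, labelled by phenotype alone.

Because origin is central to the fit, I will also examine both subsets in CX3CR1-GFP animals that lack our other reporter. Negative surface CD115 staining after digestion would settle nothing.

The timing I have in mind comes from a single viral model. If Ly6G+ cells stay rare in ours, the existing curve is usable. I will ask the modellers to hold the fit until I know.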